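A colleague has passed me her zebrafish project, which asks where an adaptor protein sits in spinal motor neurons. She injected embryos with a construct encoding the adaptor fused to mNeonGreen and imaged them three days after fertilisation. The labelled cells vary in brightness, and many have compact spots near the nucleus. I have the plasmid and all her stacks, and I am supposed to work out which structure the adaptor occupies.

The usual check would be to inject less DNA or put the tag on the other end, but both keep the fluorophore, which might itself be making the spots. In C. elegans neuronal cell bodies, mNeonGreen alone forms largely immobile foci despite being monomeric in vitro, and dropping to one copy only weakens them. That evidence is slight and tells me nothing definite about fish, so I have to test it here.

My priority is a pair of new constructs. One is bare mNeonGreen under her promoter. I will image motor neurons at three days, match expression levels, keep the detector below saturation and compare spot size and frequency with the fusion.

The other is the adaptor joined to monomeric EYFP, which stays diffuse by itself in worm neurons. I will confirm A206K, since plain EYFP makes some foci, and check this tag alone in fish too. Our mCherry is no use as a referee because it also aggregates. The two fusions need comparable expression, ideally from single-copy insertions or knock-ins, or I will be changing dose and tag together.

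Next I will bleach spots and diffuse areas in about ten larvae per condition. I will try 200 ms at full power with 45 seconds of recording, then tune until the diffuse control clearly bleaches and returns. With background and imaging losses corrected, recovery is (final − postbleach)/(prebleach − postbleach). A low value would point towards solid aggregates, though a real stable structure could give one too.

I also want a lysosomal marker, in case the tag is accumulating there. Spots that glow with EYFP probably are not lysosomes, as acid quenches it.

I will name a structure only if the spots survive the swap near native levels, are absent with the bare tag and agree with a marker or antibody. Meanwhile they are possible tag aggregates. Even a diffuse result would leave nonfluorescent aggregates possible.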